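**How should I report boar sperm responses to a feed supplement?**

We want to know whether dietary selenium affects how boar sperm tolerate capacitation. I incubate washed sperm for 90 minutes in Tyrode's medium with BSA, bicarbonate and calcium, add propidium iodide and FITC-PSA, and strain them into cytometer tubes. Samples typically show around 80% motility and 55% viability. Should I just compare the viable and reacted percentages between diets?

**Best answer**

You have more swimming sperm than living sperm, although swimming requires an intact membrane. In your medium, motile cells probably adhere head to head, so the strainer and gate remove them while loose dead cells get counted. That can take 20–30 points off viability and exaggerate total acrosome reaction. A diet that improves motility could even look harmful.

Breaking clumps apart injures live cells, so label and fix them beforehand. Do the incubations at room temperature, away from light.

1. Read total motility on a separate portion.
2. Dilute roughly twentyfold to one million sperm in 1 mL of Dulbecco's PBS containing calcium and magnesium.
3. Incubate with 1 µL of fixable red amine-reactive viability dye for 30 minutes.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for six hours at most.
5. Spin, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA), and spin again.
6. Give the pellet 10 minutes in 200 µL of 1% Triton X-100. This high concentration helps separate the cells.
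7. Add 800 µL of wash buffer, spin, and take up in 133 µL of Accumax.
8. Stain for 10 minutes with 10 µL of FITC-PSA, titrated to about 37.5 µg/mL final.
9. Add another 200 µL of Accumax and run.

Weak red fluorescence means the membrane was intact. Since the cells are now permeable, bright PSA marks an intact acrosome and dim PSA a reacted one. Report intact, total reacted and live reacted percentages with motility.

Above all, subtract percent motile from percent intact. If the answer is more than a few points below zero, look for remaining clumps under the microscope. The evidence for this protocol is limited and comes from stallions, so confirm it this way on highly motile boar samples before comparing diets.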